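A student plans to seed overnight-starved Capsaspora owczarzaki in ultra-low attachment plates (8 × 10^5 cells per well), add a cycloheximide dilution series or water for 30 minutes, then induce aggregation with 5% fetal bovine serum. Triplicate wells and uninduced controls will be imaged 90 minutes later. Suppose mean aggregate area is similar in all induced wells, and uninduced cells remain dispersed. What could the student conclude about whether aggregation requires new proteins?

My first question is whether cycloheximide would actually stop translation here, since an inactive drug would give the same picture. Some eukaryotes have resistant ribosomes or exclude the compound. But it acts on a highly conserved ribosomal site, enters cells readily and usually works within minutes, and Capsaspora is an amoeba without a thick wall. Thirty minutes should be ample, and 5% serum is unlikely to bind much of it. To mislead, even the highest dose would have to leave substantial synthesis running. If the series reaches the usual blocking range, roughly tens to a hundred micrograms per millilitre, and the drug stays in during induction, I think that is unlikely. A metabolic labelling check would document the degree of inhibition.

I also wonder whether serum could simply clump the cells passively. The dispersed controls show that neither starvation nor settling in a nonadhesive well is enough. They do not establish how serum acts, but that does not alter the answer about protein synthesis. Similarly, a single image at 90 minutes could miss a modest delay, though it would hardly conceal a real requirement, which should leave treated cells dispersed or in much smaller clusters as the dose rises.

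I would conclude that serum-induced aggregation over the first 90 minutes does not appear to require new protein synthesis. The starved cells most likely already carry the machinery to respond and stick together, and serum engages those existing proteins. The student should state the dose range and that translation inhibition was inferred unless measured. The conclusion covers initial aggregate formation, while later maturation or maintenance could still need new proteins.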